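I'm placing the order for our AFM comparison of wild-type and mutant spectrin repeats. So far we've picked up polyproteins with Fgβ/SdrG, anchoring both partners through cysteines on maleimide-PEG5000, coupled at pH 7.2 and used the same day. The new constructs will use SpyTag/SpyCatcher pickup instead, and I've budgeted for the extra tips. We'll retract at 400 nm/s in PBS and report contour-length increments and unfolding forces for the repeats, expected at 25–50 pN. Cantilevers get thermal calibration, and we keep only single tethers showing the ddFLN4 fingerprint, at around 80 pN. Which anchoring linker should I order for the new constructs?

The main change is that SpyTag and SpyCatcher form an isopeptide bond, so a successful pull no longer ends with a handle letting go reversibly. Something covalent has to break, possibly at the thiol-maleimide junction, which might seem to call for a tougher anchor. But that junction has already been carrying the very high loads of Fgβ/SdrG, and everything you report happens at about 80 pN or below. By the time it fails, the repeats and ddFLN4 will have unfolded. The cost is progressive loss of working sites on the tip, which you have budgeted for.

Chemical ageing could weaken the case for maleimide, since the adduct can slowly reverse and exchange with other thiols. That matters over long incubations in thiol-containing media, whereas you measure on the same day in PBS. Coupling at pH 7.2 also keeps the reaction selective for cysteine, and standard SpyTag and SpyCatcher bring no cysteines of their own to create competing attachment points.

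The PEG itself could distort contour-length increments, because in water its backbone changes conformation under load and departs from a simple worm-like chain. This becomes troublesome mainly at forces approaching and exceeding 100 pN. At 25–50 pN the effect is small, and it is shared by wild type and mutant. A shorter or polypeptide spacer would gain you little, while changing the tether compliance and therefore the loading rate at 400 nm/s relative to your existing data.

Finally, depending on where it is anchored, part of SpyCatcher may extend before the isopeptide bond takes the load. Any such feature would be common to both constructs and would be set by the protein geometry, so no choice of linker would remove it. Your fingerprint and the characteristic spectrin increments still identify the events you want.

Order the same maleimide-PEG5000 and keep your coupling protocol. I am confident it will serve this comparison.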